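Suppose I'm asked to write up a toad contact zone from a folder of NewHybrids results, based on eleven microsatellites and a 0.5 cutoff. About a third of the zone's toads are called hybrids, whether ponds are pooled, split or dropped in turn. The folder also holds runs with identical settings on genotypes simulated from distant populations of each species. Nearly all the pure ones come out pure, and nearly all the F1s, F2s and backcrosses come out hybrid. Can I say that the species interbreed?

The runs on genotypes of known ancestry are what matter here. They use the same loci and settings as the field analysis, and they draw on populations away from the zone. They show that this panel leaves pure toads in the pure classes and recognizes crosses when it meets them.

A few microsatellites can create the appearance of a hybrid zone when pure animals are miscalled about as often as field animals are flagged. Such calls may also melt away when different samples are analyzed together. Neither describes this folder. False calls are close to absent, a third of the field sample is far beyond that level, and the proportion holds however the ponds are arranged.

So the ordinary reading is right, and I can start writing. The methods will give the loci, reference populations, cutoff and simulation settings. The results will give the hybrid proportion for each pond, with the existing false-call and recovery rates beside it. I'll state that the two species hybridize in this zone.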